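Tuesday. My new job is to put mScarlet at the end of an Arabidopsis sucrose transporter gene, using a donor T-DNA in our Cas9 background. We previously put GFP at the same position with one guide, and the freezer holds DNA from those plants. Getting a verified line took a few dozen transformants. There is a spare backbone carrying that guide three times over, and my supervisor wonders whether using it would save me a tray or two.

It could cost me trays instead. This guide already delivers, so tripling it may leave cutting unchanged while precise insertions fall severalfold. Mixing in other guides carries the same risk. I'd consider extras if single guides targeted poorly, but here I'm cloning one cassette. Since junction positives can remain plentiful while good alleles disappear, my score will be the correct full-length mScarlet product from primers beyond both arms. Support for this is narrow and reports conflict, so I'll check by dipping some plants with the triple version in parallel and comparing precise yields.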